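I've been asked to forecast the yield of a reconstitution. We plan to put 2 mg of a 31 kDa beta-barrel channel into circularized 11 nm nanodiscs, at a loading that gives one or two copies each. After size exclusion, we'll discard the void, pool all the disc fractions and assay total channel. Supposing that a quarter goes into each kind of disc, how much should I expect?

Related particles will be sharing a column, which makes me wary of identifying them by position. Opposing changes in composition can make unlike things run together, or swap places.

That could well happen here. A second barrel probably ousts lipid from the fixed belt, and two-copy discs can trail one-copy discs, even running with singles made from a smaller scaffold. Someone who called the first peak "pairs" could have the labels backwards.

For that to hurt me, though, my answer would have to depend on which peak is which. Both are going into one tube, and the assay measures channel directly. Half a milligram plus half a milligram is the same in either order.

I'll forecast about 1 mg, or 50% recovery before handling losses, and pool and assay as planned without assigning the peaks.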